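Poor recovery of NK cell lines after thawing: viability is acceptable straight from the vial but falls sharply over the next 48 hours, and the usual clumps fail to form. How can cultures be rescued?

The likeliest problem is too little active IL-2, made worse by low cell density. Lines such as NK-92 often undergo delayed apoptosis after thawing, so initial viability flatters them and the surviving culture ends up too sparse to cluster. I would rescue them in this order:

1. Add fresh IL-2. Use a new aliquot at 200 to 500 IU/mL and replenish it every 48 hours, returning to 100 to 200 IU/mL once growth resumes. NK-92MI makes its own, so start with density for that line.

2. Concentrate the survivors. Spin at 150 to 200 g for 5 minutes and reseed at 4 to 5 × 10^5 viable cells/mL in a 24-well plate or upright T25.

3. Check the medium. NK-92 normally needs alpha-MEM with 12.5% FBS, 12.5% horse serum, 0.2 mM inositol, 0.02 mM folic acid and 0.1 mM 2-mercaptoethanol. Serum lots vary, so use a proven one, or try 5 to 10% human AB serum.

4. Handle them as little as possible. Feed by adding medium or replacing half, leave new clusters intact, and postpone dead cell removal, which loses live cells too.

To identify the cause, give three wells fresh IL-2 and compare the current density, the higher density, and the higher density with different serum. Small, bright clusters within three to five days are a good sign. Follow absolute live counts, since lingering dead cells depress the viability percentage, and allow up to two weeks for recovery.

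If live counts are still falling after a week, test for mycoplasma and thaw a different freeze lot. Thaw quickly at 37°C, dilute dropwise into warm medium, spin out the DMSO and plate densely with IL-2 immediately. Repeated failure from one lot points to poor freezing or storage, and calls for replacement stock.

Once they recover, bank log-phase cells at 5 to 10 million per vial in 90% FBS and 10% DMSO, cooled at 1°C per minute and stored in liquid nitrogen.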